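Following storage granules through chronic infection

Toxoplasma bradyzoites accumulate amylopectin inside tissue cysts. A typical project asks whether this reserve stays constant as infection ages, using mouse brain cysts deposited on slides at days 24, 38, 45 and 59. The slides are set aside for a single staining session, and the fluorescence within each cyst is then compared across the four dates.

**Preserve the signal first.** Immerse freshly deposited cysts for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS). Transfer them to PBS at 4 °C and leave them there until staining. Do the same on all four dates.

Histologists often choose alcohol for glucans because water extracts glycogen. Amylopectin is insoluble, so the argument carries over poorly. In fact, methanol fixation and storage at −20 °C leave cysts dimmer. The rise and fall over time remains visible, but pixels drop into lower intensity classes and understate the reserve. Intensities from different fixation methods must never be combined.

**Stain by the periodic acid–Schiff reaction.** Rinse three times in tap water and oxidize with 0.5% periodic acid for exactly 5 minutes. Incubate in the dark for exactly 10 minutes with Schiff reagent at 1:10 in tap water, having first checked its dynamic range against 1:4 and 1:20. Rinse ten times, then outline the walls with fluorescein-conjugated Dolichos lectin. Antibodies, DNA stains and red mitochondrial dyes need separate slides.

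**Measure.** Set one red-channel exposure at which the brightest cysts do not saturate. Record the central optical section of roughly 30 randomly chosen cysts per date. Separate background, low, intermediate and high pixels at 10, 25 and 50 on an 8-bit scale, tuning these boundaries to your histograms before freezing them. Express each class as its pixel count divided by all pixels in the cyst.

**Check.** Before staining, incubate one slide with 10–25 units of amyloglucosidase in citrate buffer, pH 4.6, overnight at room temperature. Expect little signal compared with buffer alone.

The methanol effect has been neither quantified nor explained, and moving paraformaldehyde-fixed slides into methanol cannot be presumed safe. Nor is it known how long slides last in PBS. Since the earliest here wait five weeks, test that interval against a short one on sister slides.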